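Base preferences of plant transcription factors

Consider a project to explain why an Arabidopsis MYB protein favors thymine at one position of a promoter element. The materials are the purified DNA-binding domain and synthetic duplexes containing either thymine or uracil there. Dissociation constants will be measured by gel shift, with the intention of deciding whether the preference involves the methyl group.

Similar constants cannot exclude the methyl, because they report only net binding energy. The known example involves a phage protein, so plant factors need their own test. Purified 933W repressor scarcely loses affinity with uracil at one position, although its footprint changes markedly and methylating a cytosine placed there strengthens binding some fivefold or more.

When uracil makes little difference, prepare the element with C:G and with 5-methyl-C:G at that position, and measure both affinities in parallel. If the methylated element binds distinctly better, keep the methyl in your account of the preference.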